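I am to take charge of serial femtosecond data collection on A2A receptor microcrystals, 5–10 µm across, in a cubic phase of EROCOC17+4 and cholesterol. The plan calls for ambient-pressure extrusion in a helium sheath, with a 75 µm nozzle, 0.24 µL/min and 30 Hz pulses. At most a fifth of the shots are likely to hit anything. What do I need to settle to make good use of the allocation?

My instinct is to inject at 20 °C, where the crystals grow, but that would forfeit almost half the indexed patterns I could have. This lipid tolerates 4 °C, and at that temperature both hits and indexed frames increase. So I need an insulated, cooled injector, with the helium left at room temperature.

I must not be put off when the flow turns lumpy and a lower percentage of hits indexes. Several crystals per shot is the likely reason for that drop, though it is unconfirmed. I will look at the failures and try multi-lattice indexing if they are mostly overlaps.

Can I count on this? For a system like mine, yes, the gain is known, although I could not promise it with another protein or nozzle. Nor can I promise twice the merged data. I should plan on roughly a third more reflection measurements and unchanged resolution.

Sharp lipid rings would send me back to 20 °C. Unless I see them, I will run the whole allocation at 4 °C.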